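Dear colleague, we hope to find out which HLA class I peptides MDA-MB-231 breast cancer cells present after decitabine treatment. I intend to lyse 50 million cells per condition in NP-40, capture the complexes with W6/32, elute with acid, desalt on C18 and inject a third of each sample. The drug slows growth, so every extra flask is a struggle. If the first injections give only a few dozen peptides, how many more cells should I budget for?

The usual approach is to desalt on C18 and answer a short list with more cells, but a short list does not show that material is scarce. C18 carries over detergents and polymers, which coelute with peptides, suppress their ionization and compete for fragmentation. An eluate that yields almost nothing can still hold hundreds of identifiable peptides.

Clean your samples by hydrophilic interaction chromatography on polyhydroxyethyl aspartamide (PHEA), which retains peptides while removing these contaminants. In heavily contaminated class I preparations from cell lines, it gives roughly three times the identifications of C18, though the gain varies.

1. Dry the peptides. These can be freshly isolated or the unused part of a C18 eluate.
2. Pack 10 µl of PHEA (12 or 20 µm, 200 Å) over glass fiber in a tip, spinning at 350g for 1 minute.
3. Rinse with 100 µl each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water.
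4. Equilibrate twice with binding solvent.
5. Dissolve the peptides in 10 µl of 200 mM ammonium formate, add 90 µl of acetonitrile, and load. The high acetonitrile content is what makes them bind.
6. Wash with 100 µl of binding solvent.
7. Elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.
8. Dry the eluate, redissolve it in your usual injection solvent, and inject a third.

If yields stay low, look for detergent peaks or polymer ladders overlapping the peptides. Polyethylene glycol gives a spacing of 44 Da. Should you find them, pass the remainder through a fresh PHEA tip.

Keep your budget at 50 million cells per condition for now, and put both the treated and the control samples through PHEA before their first injection.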